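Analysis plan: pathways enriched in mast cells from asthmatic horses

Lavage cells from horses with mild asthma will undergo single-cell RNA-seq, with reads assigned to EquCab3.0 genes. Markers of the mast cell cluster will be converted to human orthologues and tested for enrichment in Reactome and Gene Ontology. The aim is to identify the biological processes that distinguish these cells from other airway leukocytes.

Conversion will wait until the entry named RET has been identified. It ranks among the best horse lavage mast cell markers in one EquCab3.0 annotation, and possibly others, and is likely to represent tryptase. Direct conversion could therefore credit kinase signalling terms with a gene that belongs under proteolysis.

We will define mast cells by MS4A2 and FCER1A and inspect their 25 highest markers by log2 fold change for RET. We will then query our counting annotation for RET, TPSAB1 and TPSB2, and align the RET product with human tryptases NP_003285.2 and NP_077078.5. Reassignment will require close similarity, a length near 275 residues, a conserved His-Asp-Ser triad and counts in the mast cell cluster.

If the product is a kinase near 1,100 residues, its mapping will stand, and we will locate tryptase by sequence search. Any named tryptase with counts will be used directly. If RET meets the reassignment criteria, it will appear as "tryptase (annotated as RET)" and enter both the marker and background lists through one human tryptase, declared as a stand-in for the family.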